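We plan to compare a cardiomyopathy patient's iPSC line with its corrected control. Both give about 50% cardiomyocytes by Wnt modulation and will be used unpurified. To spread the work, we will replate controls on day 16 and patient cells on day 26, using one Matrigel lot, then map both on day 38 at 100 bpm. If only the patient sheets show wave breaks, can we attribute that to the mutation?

Your groups match on recording day but reach it by different routes. Cells can retain the effects of earlier handling, and a uniform test does not reset them. Nematodes show this: worms reared at 24°C largely fail to make the big gonad stress granules that worms reared at 20°C make under an identical heat shock, possibly because they have acclimated.

For you, the unequal past is age at dissociation. Unpurified cardiomyocytes dispersed after roughly day 20 tend to settle into poorly connected clusters, giving slow conduction, missed beats and broken waves even after ten days of recovery. Only your patient cells cross that line, so a harmless mutation could look arrhythmogenic. You could not make the attribution.

Age at replating matters separately from age at mapping. Nobody knows why, and the boundary rests on one laboratory's work, so leave a margin. Replate both lines on day 15, within the window of days 12-18, once they beat in a coordinated way. Let them age on that substrate until day 38, well beyond the ten-day minimum. To spread the work, stagger the starts of differentiation, with both lines in each batch.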